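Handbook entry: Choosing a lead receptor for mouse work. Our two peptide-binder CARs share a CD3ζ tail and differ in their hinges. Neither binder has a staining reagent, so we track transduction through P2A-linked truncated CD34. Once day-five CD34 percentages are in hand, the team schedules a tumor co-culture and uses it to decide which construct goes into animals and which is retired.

Blot both cultures for CD3ζ before normalizing on CD34 or retiring either design. One construct can make plenty of marker and almost no CAR, which mimics an inferior hinge. How often this happens is unknown.

1. Wash and lyse about five million cells per culture, including donor-matched untransduced cells to identify background bands.
2. Run equal protein on a reducing gel. Probe for cytoplasmic CD3ζ, starting near 0.2 µg/mL, because both CARs contain it.
3. Detect GAPDH with another antibody species and channel, since small CARs migrate nearby.
4. Find endogenous CD3ζ near 16 kDa, which confirms detection, then the heavier CAR at roughly 0.11 kDa per residue plus glycosylation.
5. Divide unsaturated CAR signal by GAPDH and then by the CD34-positive fraction to approximate expression per transduced cell. No validated cutoff exists, and surface display remains unproven.
6. If expression is comparable, equalize CD34 fractions with untransduced cells and run the co-culture. Otherwise, postpone selection because the ranking would be confounded.
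7. Sequence any poorly expressed construct and retest it without the marker, since the design may still work. Choose the lead in a shared, verified format.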